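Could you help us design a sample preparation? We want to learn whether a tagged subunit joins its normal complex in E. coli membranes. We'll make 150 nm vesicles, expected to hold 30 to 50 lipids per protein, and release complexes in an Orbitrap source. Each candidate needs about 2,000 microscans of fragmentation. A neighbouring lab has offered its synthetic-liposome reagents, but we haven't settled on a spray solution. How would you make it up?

Before accepting those reagents, compare what they were chosen to overcome with what you face. When a treatment has to clear away surrounding material, a sample with much less of that material can often manage with a gentler treatment, which leaves you free to choose one that meets its other needs.

The surrounding material here is lipid. Your neighbours may have up to 1,000 molecules per protein, so your membranes probably don't require their powerful superchargers. Your additional need is endurance, because protein-packed vesicles tend to aggregate. If the spray dies partway through averaging, you may miss the tagged subunit's fragments and wrongly decide that it never joined.

Let your own lipid ratio set the supercharger's strength, and use plain glycerol, even though native MS preparations normally exclude it. It happens both to stabilize membranes and to supercharge enough for in-source release. After cleanup on a 100 kDa filter, adjust to 500 mM ammonium acetate, 5% (v/v) glycerol and about 300 μg/mL protein. That concentration is workable but hasn't been optimized. Spray a glycerol-free portion too, keeping emitter size and settings constant. The glycerol sample should resolve more complexes and last through all 2,000 microscans.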